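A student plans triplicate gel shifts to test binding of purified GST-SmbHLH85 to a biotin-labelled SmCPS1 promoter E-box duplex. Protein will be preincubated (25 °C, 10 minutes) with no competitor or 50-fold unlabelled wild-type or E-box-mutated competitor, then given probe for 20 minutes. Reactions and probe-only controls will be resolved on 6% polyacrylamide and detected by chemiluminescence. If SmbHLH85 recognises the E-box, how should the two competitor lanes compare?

Only the biotinylated probe is visible, so I need to work out how much protein remains free to bind it after each preincubation. Unlabelled wild-type duplex should occupy the DNA-binding sites of SmbHLH85. A duplex with a disrupted E-box should bind much more weakly and leave the protein available.

I wonder whether GST could produce the shift itself, since there is no GST-only lane. GST is not ordinarily a DNA-binding protein, and to mimic the expected result it would have to distinguish two duplexes differing only in the E-box. That is very unlikely. Nonspecific sticking should be competed about equally by both, so the comparison already addresses this concern. GST can dimerise and strengthen apparent binding, but bHLH proteins bind as dimers anyway, and the tag would not create the sequence preference. A GST-only lane is a cheap confirmation that doesn't alter my prediction.

I also consider whether a 50-fold excess is enough. The excess is relative to probe, so if active protein greatly outnumbers the competitor, or the competitor concentration is well below the dissociation constant, some shift will survive. Incomplete competition is fairly common, but it would usually leave a visible difference between the lanes. A weak effect would call for less protein or a competitor titration.

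If SmbHLH85 recognises the E-box, I expect the wild-type competitor lane to show a much fainter or absent shifted band, with more probe running free, although that increase may be hard to see when free probe is already abundant. The mutant competitor lane should retain a shift close to that seen without competitor, perhaps slightly weakened by nonspecific binding. The probe-only lane should show only free probe. That pattern would support E-box-dependent binding to this SmCPS1 promoter fragment in vitro.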